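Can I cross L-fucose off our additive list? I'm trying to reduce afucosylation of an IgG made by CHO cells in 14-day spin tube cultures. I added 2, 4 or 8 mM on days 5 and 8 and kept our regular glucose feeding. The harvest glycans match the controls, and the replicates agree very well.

Fucose can look inactive on top of full glucose yet work when substituted for a substantial share of it, so retest first. At every sugar feed from day 4, replace 0, 8, 17, 33 or 67% of the glucose mass with fucose. Compare total afucosylated minus high-mannose glycans, and pick the smallest effective share, since high shares can cost about a fifth of titer. Reports are mixed, and the cause could be ratio, dose or timing. Check by giving parallel tubes identical fucose doses and timing with full glucose.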